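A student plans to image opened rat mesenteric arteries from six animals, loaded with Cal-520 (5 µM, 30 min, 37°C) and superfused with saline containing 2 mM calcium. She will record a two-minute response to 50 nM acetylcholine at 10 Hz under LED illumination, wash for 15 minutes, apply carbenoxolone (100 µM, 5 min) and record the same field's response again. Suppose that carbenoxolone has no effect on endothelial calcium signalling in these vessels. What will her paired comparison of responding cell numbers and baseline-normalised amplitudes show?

Her two recordings should show about the same number of responding cells and about the same normalised amplitudes. The paired differences across the six animals should scatter around zero, with no substantial drop after carbenoxolone.

Because the drug recording always comes second, it is reasonable to ask whether the preparation could fade enough to mimic inhibition. That would require marked receptor desensitisation, incomplete store refilling or heavy loss of dye, and none is likely here. Acetylcholine at 50 nM is a modest stimulus, applied for only two minutes. She then allows 20 minutes of recovery, counting the drug incubation, in 2 mM calcium, which is ample for receptors to recover and stores to refill over their usual timescale of minutes.

Cal-520 is well retained over this period, and two short recordings at ordinary LED intensities should cause little bleaching. Dividing each response by its own baseline also largely cancels a modest loss of indicator, so a slightly dimmer second recording need not give smaller amplitudes.

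Individual cells near the detection threshold may respond in one run and not the other, but the field as a whole should behave reproducibly. A time-matched vehicle run would document that stability, though it does not alter the prediction: the response after carbenoxolone will look much like the first.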